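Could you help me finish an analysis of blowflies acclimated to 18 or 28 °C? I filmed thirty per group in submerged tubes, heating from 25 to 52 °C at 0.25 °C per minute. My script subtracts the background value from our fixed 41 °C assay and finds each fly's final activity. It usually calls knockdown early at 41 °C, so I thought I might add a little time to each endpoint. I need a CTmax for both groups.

Please don't add time, because your ramp endpoints may already be late. The script can miss weak twitches in either assay, but during prolonged warming, false movement from bubbles or debris after coma probably matters more. Every four minutes of delay adds 1 °C. This direction is not established across rigs, so test yours. Film dead blowflies from 25 to 52 °C and recalculate the background. Then manually score some flies from both groups and examine automated minus manual CTmax in each. Until then, report relative values, with overestimation as the likelier error.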